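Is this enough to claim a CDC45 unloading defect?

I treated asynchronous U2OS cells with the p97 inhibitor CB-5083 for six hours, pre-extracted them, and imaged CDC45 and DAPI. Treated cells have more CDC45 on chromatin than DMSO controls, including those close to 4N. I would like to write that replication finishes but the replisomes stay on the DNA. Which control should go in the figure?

Best answer: Most people would overlay the DAPI histograms, but a match proves little. Six hours of p97 inhibition appears to stall every phase together, so the proportions can hold while cells barely move. Your near-4N cells may contain stalled forks, which also carry CDC45.

Test whether they advance. Give parallel dishes 10 µM EdU for 20–30 minutes before the drug, and fix one immediately. Wash the others, add inhibitor or DMSO, and fix at three hours, six hours and when DMSO cells finish S phase. For undivided EdU-positive cells, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). In DMSO this should climb from about 0.5 towards 1. Compare that rise, and the labelled fractions reaching 4N or G1, between conditions.

If treated cells keep pace, and a final EdU pulse in separate dishes shows normal synthesis, excess G2 CDC45 supports your claim. If they lag, you may be counting both stalled and terminated replisomes, even at matched DNA content. Confirm by depleting LRR1 or UBXN7.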